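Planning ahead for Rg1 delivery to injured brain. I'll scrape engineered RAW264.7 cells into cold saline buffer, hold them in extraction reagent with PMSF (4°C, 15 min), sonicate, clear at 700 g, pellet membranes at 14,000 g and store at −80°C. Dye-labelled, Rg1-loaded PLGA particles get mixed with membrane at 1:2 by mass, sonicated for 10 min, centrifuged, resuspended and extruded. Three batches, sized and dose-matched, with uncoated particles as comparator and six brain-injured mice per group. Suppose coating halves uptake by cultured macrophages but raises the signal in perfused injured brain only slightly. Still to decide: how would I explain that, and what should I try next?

The coat goes through sonication, centrifugation and extrusion, so could it have lost the proteins needed for homing? These steps mainly break and reseal bilayers. Integrins and CD47 are anchored in the membrane and should travel with it, provided the sonication is kept cold. Some loosely bound protein will go, but wholesale stripping is unlikely, and halved macrophage uptake is consistent with a working coat.

The simpler explanation is that avoiding phagocytes and entering brain are separate hurdles. Lower uptake may prolong circulation, but particles must still adhere to inflamed endothelium and cross it. A membrane coat cannot activate its integrins or crawl through a vessel wall as a living macrophage does. Both formulations probably enter mainly where the barrier leaks, so a small gain is reasonable.

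Next I'll measure blood, liver and spleen signal over time to see whether circulation actually improves, and examine brain sections with a vessel stain. I'll then try earlier dosing, while the barrier is leakier, and a transcytosis ligand such as angiopep-2, measuring brain Rg1 directly.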